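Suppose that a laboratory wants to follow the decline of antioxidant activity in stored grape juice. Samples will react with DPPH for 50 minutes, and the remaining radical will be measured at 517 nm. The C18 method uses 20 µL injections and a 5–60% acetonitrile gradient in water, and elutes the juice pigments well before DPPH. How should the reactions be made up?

Red pigments are the obvious worry, but they elute elsewhere. Less obviously, a reactive substance must pass through further processing before it is counted, and whatever that processing changes gets attributed to the sample. In strand-specific chromosome staining, for example, strong acid fixative produces false signal, probably by breaking the DNA it should preserve.

Here the water-rich gradient itself reduces DPPH to DPPH-H, and can remove the whole peak at 1 mM. Even partial loss inflates inhibition, flattering the aged juice.

Begin, therefore, with juice-free DPPH at six concentrations from 0.5 to 3 mM, run exactly as the samples will be. Locate the plateau in the ratio of radical area to DPPH-H area (330 nm), checking that saturation is not responsible. If it starts near 2 mM, make the reactions 2.5 mM in DPPH, and adjust the juice to keep the remaining radical within the calibrated range.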